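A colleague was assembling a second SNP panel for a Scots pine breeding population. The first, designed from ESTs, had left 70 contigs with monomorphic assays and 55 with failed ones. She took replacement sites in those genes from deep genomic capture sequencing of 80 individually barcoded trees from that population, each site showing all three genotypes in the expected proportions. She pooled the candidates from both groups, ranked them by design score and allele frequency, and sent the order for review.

The review considered whether the 70 monomorphic contigs belonged at the bottom of the ranking. They would if the replacements had been predicted from the original EST alignments. In that setting, the erroneous reads or rare haplotype behind one empty prediction often support its neighbours too, so another attempt tends to pay off less well than retrying a contig whose assay simply failed.

Her replacements, however, came from fresh genomic sequence of individual trees in the target population. Each has its own evidence of segregation, and none relies on the reads that misled the first design. The expected genotype proportions also argue against collapsed paralogues, which tend to make nearly every tree look heterozygous. An old monomorphic call therefore gives no reason to distrust these sites, and demoting them would only lose useful genes.

What remains is whether each assay will work and how informative it will be, which her ranking already addresses. The reviewer approved the pooled order after the routine check for variants under the oligos.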